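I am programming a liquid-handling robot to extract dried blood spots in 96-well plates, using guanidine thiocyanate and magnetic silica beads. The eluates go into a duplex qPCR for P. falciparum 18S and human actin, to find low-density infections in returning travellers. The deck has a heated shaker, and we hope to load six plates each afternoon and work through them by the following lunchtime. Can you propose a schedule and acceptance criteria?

Build the schedule so that plates wait dry. If you add buffer to all six and hold them hot, the last could lyse all night. In guanidine thiocyanate at 65 °C, that can reduce scarce parasite DNA thirtyfold or more while actin gets stronger. Software that checks only actin would approve the very plates that had failed.

1. Make the lysis reagent with 3 M guanidine thiocyanate, 16.7% isopropanol, 2% Triton X-100, 10 mM EDTA, 0.5% mercaptoethanol and 5 mM Tris, adjusted to pH 6.0–6.5. Measure the alcohol carefully and keep the reservoir covered, because a shortfall can sharply reduce parasite recovery with little effect on actin. Guanidine hydrochloride is not a substitute.
2. Reserve wells on every plate for a blank spot and a positive spot at around 2,000 parasites/mL.
3. Dispense buffer only when the robot will be free to purify that plate an hour later. Plates that miss the day's last slot remain dry.
4. Seal the plate and shake it at 65 °C for one hour. Program two hours only for long targets such as the 2 kb kelch13 amplicon.
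5. Move directly into bead binding, washing and elution, and log the actual lysis time.
6. Release negatives only when the blank is clean and the positive's 18S Ct falls within a range established on your own robot. Good actin must never override a failed parasite control.

Before launch, challenge any extended hold with at least three low-density spots per condition, amplified in duplicate, using the one-hour program as the reference. Assuming efficient PCR, the fraction recovered is about 2^(reference parasite Ct − new parasite Ct), so a three-cycle delay means roughly one eighth remains. Confirm the result in your final duplex assay.

These timings rest on one laboratory's work with cultured parasites, and nobody has pinned down when the loss starts. Verify them with your beads and with known positive patient spots.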